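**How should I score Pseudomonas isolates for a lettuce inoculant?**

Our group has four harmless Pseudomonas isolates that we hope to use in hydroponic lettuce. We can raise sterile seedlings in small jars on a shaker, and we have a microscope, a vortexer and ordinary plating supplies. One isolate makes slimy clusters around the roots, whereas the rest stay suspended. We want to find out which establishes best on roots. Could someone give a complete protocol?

Measure both what stays on a root and what spreads to a new one. Those clusters may be a thick biofilm that tears away during washing, so a standard count could undersell that isolate. Extra washes to clear the clusters would make matters worse.

1. For each isolate, inoculate two groups of six or more evenly sized seedlings, plus a few for photographs. Incubate for 48 hours.
2. Lower every root slowly into fresh medium twice. Leave any clinging material alone.
3. Photograph the spare plants in their jars and after this rinse, looking for lost biomass.
4. Harvest the first group's roots and record their lengths.
5. Put each whole plant from the second group into a jar of fresh medium with one sterile seedling, keeping their identities clear. The colonized plant must be the sole inoculum. Shake at around 90 rpm for 48 hours, then rinse, harvest and measure the newcomer's root.
6. At each harvest, vortex each root for five minutes with glass sand in 1 mL of saline. Inspect the suspension microscopically, because surviving clumps or chains depress counts.
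7. Plate dilutions. CFU/mm equals colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm), with both volumes in mL.
8. Order the isolates by mean log CFU/mm, once per assay.

When both lists have the same leader, take it. When they differ and your photographs show much material falling away, regard the first group's counts as lower bounds and rely more on step 5. Bear in mind that it reflects the donor's load, dispersal, attachment and growth together, and that its roots also lose cells when rinsed.

Support for this comes only from hydroponic descendants of a single Bacillus strain, so step 3 is your check that Pseudomonas behaves similarly. Test separately whether the winner improves lettuce growth.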